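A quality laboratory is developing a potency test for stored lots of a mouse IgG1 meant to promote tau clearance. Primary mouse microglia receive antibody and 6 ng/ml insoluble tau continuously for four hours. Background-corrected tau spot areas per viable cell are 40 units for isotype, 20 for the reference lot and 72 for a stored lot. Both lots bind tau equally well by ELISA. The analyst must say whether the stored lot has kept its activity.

A hasty report would credit the stored lot with 360% potency, when it may have lost its ability to promote clearance.

**Question 1. Why might the stronger stain indicate the weaker lot?**

Staining is the balance of entry and breakdown. An IgG1 that engages Fcγ receptors encourages lysosomal clearance and can leave about half as much tau as control. When engagement fails, complexes apparently continue to enter but persist, and staining can reach about double control. Damage to the Fc region could thus brighten cells while leaving the tau ELISA unchanged.

**Question 2. How should the lots be scored?**

Divide each lot's signal by the isotype signal from the same preparation to obtain R, then report 1 − R. The reference scores 1 − 20/40 = 0.5. The stored lot scores 1 − 72/40 = −0.8, indicating net accumulation, and should be held for investigation.

For the full comparison, preincubate tau with each lot at 0.01–10 µg/ml for 30–45 minutes at 37°C. Include isotype, tau-only and untreated wells. Select an endpoint from a time course once control staining is well above background, detect a distant epitope with a non-mouse antibody, and compare dose curves in three preparations. Shortening the exposure does not guarantee a pure uptake reading.

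**Question 3. What would show that this interpretation is sound?**

The key check is to block receptors with anti-CD16/CD32, starting 1.5 hours early and titrating up to about 3 µg/ml. Reference wells should rebound towards the stored lot, which simple epitope masking would not explain. Next, titrate chloroquine from one hour early, with and without antibody. Rescue supports a lysosomal role but cannot separate basal from antibody-driven breakdown. Confirm acidic delivery with pHrodo-labelled antibody, including antibody alone.

The expected pattern rests on few antibodies in one culture system. Repeat these controls whenever the cells, isotype, tau dose or detection method change.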